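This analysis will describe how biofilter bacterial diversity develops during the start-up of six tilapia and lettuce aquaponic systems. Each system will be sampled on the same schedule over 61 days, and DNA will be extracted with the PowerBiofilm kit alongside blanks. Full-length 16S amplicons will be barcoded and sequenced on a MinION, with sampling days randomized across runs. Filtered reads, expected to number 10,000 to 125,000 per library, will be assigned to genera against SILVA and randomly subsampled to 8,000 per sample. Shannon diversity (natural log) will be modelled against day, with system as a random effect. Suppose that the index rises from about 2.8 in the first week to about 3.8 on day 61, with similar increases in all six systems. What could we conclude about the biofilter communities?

Let's start with what the index responds to: how evenly the 16S reads are spread among genera. If we exponentiate, 2.8 corresponds to about 16 equally common genera and 3.8 to about 45. Could we get that change from a community that stayed the same?

We might suspect depth, since the libraries vary more than tenfold and deeper ones find more rare genera. But we score every sample on 8,000 reads, which removes that advantage. Is 8,000 enough? A genus at 0.1% still gives about eight reads, and those we miss carry little weight. The downward bias is roughly the number of genera divided by twice the read count, so 500 genera would cost us about 0.03. Even a few times that is far short of 1.0, and it would mainly lower the richer, later samples.

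What else could add or hide genera? Nanopore errors can scatter reads into false assignments, but we have randomized days across runs, so run quality should not track time. Reagent DNA matters most in the thin early biofilms. To fake this rise, a few contaminants would have to dominate the early libraries in all six systems, and we would recognize them in the blanks. With no biological change, we would therefore expect roughly flat lines with some scatter, quite unlike six similar climbs.

So, with unremarkable blanks, we can conclude that genus-level bacterial diversity increased consistently during start-up, by about 2.7-fold in the effective number of genera. That may reflect more genera, more even abundances or both, which the abundance tables will show. Whether the filters are also nitrifying well is a separate question for the water chemistry.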